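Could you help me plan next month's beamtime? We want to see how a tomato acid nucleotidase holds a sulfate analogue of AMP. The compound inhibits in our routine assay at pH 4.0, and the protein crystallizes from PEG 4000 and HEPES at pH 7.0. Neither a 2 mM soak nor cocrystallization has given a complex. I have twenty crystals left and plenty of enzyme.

Spend some enzyme before any more crystals. Holding substrate constant, run inhibition curves from pH 7.0 down to about 3. Charged analogues can lose around a hundredfold in potency across two or three units, even where substrate still binds, which could defeat both your attempts. This is not established for every enzyme, and the curves will test yours.

Then move grown crystals to the tolerated pH with the strongest inhibition. Use a freshly mixed, heavily buffered soak with the analogue close to its solubility limit, and preserve those conditions throughout cryoprotection.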